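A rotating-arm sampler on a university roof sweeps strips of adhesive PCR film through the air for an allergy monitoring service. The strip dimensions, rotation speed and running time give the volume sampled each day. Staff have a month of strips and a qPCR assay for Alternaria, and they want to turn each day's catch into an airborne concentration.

A trapped spore contributes to qPCR only if its DNA reaches the eluate. For concentration C, air volume V, capture efficiency f and extraction yield r, the eluate holds N = C × V × f × r copies.

Soaking strips in acetone or ethanol and extracting the dried residue can drive r to effectively zero, which no calculation can correct. Beating the strip itself avoids that separation, provided the adhesive stays intact, as Microseal 'B' does.

Therefore, loosely fold a 3 × 1 cm piece into a PowerSoil Pro tube with 800 µL of lysis buffer. Run two sets of three 45-second cycles at 4.5 m/s, with 15-second pauses and ice after each set. Purify into about 36 µL.

Inverting the standard curve Cq = m × log10(copies) + b gives N = 10^((Cq − b)/m) × elution volume / template volume. Using that piece's swept volume, N/V is a concentration index until f and r are known.

Few spore types have been validated, so check that Alternaria dried onto film yields about as much as an equal pipetted aliquot.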